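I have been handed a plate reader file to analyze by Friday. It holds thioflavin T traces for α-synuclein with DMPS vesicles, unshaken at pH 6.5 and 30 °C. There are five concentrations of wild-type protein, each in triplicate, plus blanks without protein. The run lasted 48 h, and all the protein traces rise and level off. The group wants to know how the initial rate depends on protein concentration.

Is 48 h enough for this job? It would be far too short if I were ranking variants by their eventual signal on DMPS. A slow variant such as G51D can sit flat for around 200 h, and E46K can pause between rises. Both can end up 50 or more times brighter than wild type. That kind of comparison needs at least 400 h, room to continue to 600 h, spare detector range and structural checks along the way.

But every sample here is wild type, and the question concerns initial rates. The part of the curve I need is already recorded, and nothing that happens in the third week could alter it. The usual analysis will do.

I will subtract the blanks, check that the early readings are within the detector range, and fit a line to the initial, roughly linear rise in each well, choosing the window by one consistent rule. Then I will plot the mean slope and its spread against concentration, in fluorescence units per hour. No further reader time is needed.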